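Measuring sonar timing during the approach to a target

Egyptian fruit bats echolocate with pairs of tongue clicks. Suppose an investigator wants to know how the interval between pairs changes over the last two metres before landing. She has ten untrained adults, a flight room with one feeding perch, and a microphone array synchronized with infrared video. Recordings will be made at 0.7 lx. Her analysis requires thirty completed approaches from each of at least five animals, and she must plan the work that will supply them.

The analysis depends on having bats that land reliably, and the choice that most affects this is the lighting in which they first meet the task. Using 0.7 lx throughout seems natural for a nocturnal echolocator. Yet few naive animals, or none, may qualify within about a hundred trials each, and adding animals leaves the obstacle in place. Bats taught in a lit room can go on to perform in near darkness. The likely explanation is that they acquire the layout visually and then remember it.

Preparation therefore begins at about 28 lx. The perch is secured in its final, exactly marked position, and inaccessible food is spread elsewhere so that odour does not identify it. Bats explore freely until they discover the reward. They are then released from varied locations, with three minutes of rest after landings, until each succeeds on 80% of trials on two consecutive days.

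Next, the light is lowered to 0.7 lx with the layout unchanged. Each bat is retrained to the same criterion, however long that takes, and only then contributes recordings. Transfer may be slower after brief lit experience. Extra lit sessions or gradual dimming are sensible but untested responses to a stall.

Circling increases in dim light, so landings after repeated approaches count as successes, with direct landings noted separately. At roughly 80% success, thirty landings require about forty trials, and more if only direct flights can be analysed.

The clicks recorded may belong to an animal flying toward a remembered place. This can be checked by displacing the perch on no more than one mid-session trial daily and examining whether flight or sonar aim favours the former position.

Support for this procedure is narrow, and longer dim training or shaping might also work, so individual learning curves should be kept. It may not extend to less visual species and cannot address learning without sight. Nor does 0.7 lx guarantee that vision is excluded.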